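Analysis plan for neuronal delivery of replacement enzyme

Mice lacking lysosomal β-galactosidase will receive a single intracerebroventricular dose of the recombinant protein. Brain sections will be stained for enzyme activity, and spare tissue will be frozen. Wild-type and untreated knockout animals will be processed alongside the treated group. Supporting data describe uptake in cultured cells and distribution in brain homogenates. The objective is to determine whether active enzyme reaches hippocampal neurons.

The primary endpoint will be neuronal staining 48 hours after injection, with a secondary collection at 72 to 96 hours. The supporting data will not set the schedule, because neither assay measures accumulation within neurons. During the first day, staining is mainly perivascular, and collection then risks a false negative. Evidence for the 48-hour choice is limited and defines neither peak nor duration, so the secondary group serves as a check for slower arrival.

Neuronal layers, including CA3, and vessels will receive separate scores. Untreated knockouts will define background, and wild-type sections will define the expected cellular pattern.

Neuronal staining above background at either time will count as delivery. Staining confined to vessels will be classed as inconclusive and will prompt later collection at the same dose. A negative result from any animal removed before 48 hours will not count as failed delivery.

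Frozen tissue will be immunoblotted for the mature enzyme, which is about 20 kDa smaller than the precursor. Its predominance will support lysosomal arrival without identifying the cell type.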